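This method is for comparing how groups sustain fMRI responses across blocks of repeated brief stimuli. Reading a smaller early-to-late decline as weaker adaptation risks overstating the adaptation difference. In a linear model without adaptation, using ten stimuli per 20-s block and 20-s rests, weakening each event's undershoot by about a third can raise the plateau by nearly half while barely changing the onset peak. The size depends on the chosen parameters.

In the model, each undershoot subtracts from later responses, which the onset peak largely escapes. Such accumulation probably contributes to some real group differences too. However, undershoots can differ without an evident sustained gap, as in the visual cortex of autistic versus neurotypical adults. A gap can also persist between groups matched on undershoot, and then probably reflects adaptation at least in part.

Measure the transient, sustained and post-block offset responses separately. In autistic and neurotypical adults responding to blocks of brief audiovisual stimuli, this reveals group differences that a whole-block GLM misses. One way to do it for 20-s blocks and rests is to compute percent change from the mean at −4, −2 and 0 s, then average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset), all relative to block onset. Confirm the windows on the timecourse pooled across groups.

Before claiming altered adaptation, check whether offsets differ between groups, using confidence intervals to judge comparability. If they do, the first thing to try is repeating the sustained comparison in offset-matched subgroups. Should the gap shrink, test whether summed undershoot differences from widely spaced single events predict it before attributing it to undershoot.

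One way to explore your own design is to simulate an event of 1.0 for 1 s, followed by 3 s at −0.20 for one group and −0.14 for the other. Convolve it with a single-gamma filter peaking at 5 s, then with your stimulus train. This shows whether undershoot alone could create a gap, but cannot say how much of a real gap it explains.

With five stimuli and 10-s rests, the modeled gap nearly vanishes. Undershoot also does not readily explain rising responses with positive offsets. For other timings, continuous or passive stimulation, or children, inspect the offset anyway, and check for a group difference before paying for extra scans.

The usual adaptation reading is reasonable when transients are comparable and either offsets are too or the gap survives matching. By default, report all three windows, and interpret a sustained gap as probable adaptation only under those conditions.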